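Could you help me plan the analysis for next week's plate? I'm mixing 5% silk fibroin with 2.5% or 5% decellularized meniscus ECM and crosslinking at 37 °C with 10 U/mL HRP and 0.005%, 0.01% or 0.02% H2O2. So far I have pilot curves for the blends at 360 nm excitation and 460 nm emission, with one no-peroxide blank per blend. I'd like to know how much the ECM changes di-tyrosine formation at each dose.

You are using one blank for three peroxide doses, although the dose itself changes ECM's background. With HRP present, that background can fall for roughly ten minutes, and more peroxide drives it lower. Your blank and a starting baseline both miss this, so your highest dose could be underestimated most, even if every blend curve rises smoothly.

1. Add ECM-only wells at 2.5% and 5%, with HRP, at every peroxide dose. These are the essential addition. Run matching silk-only and blend wells, all in triplicate.

2. Include ECM without HRP at each dose. This measures drift and shows whether the loss requires the enzyme.

3. Read just before peroxide, immediately after it, and every two minutes until the curves level off. Take the earlier reading as F(0) if dilution is negligible. Otherwise, use the first reading after addition.

4. Calculate F(t) − F(0) for each silk and blend well, giving S(t) and B(t).

5. Average the ECM-only replicates for each concentration and dose, and find the time of the minimum, tmin. The ten-minute estimate rests on little evidence, so locate it afresh for each batch. If there is no dip, ordinary baseline subtraction will do.

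6. For each ECM-only well, calculate E(t) = F(t) − F(tmin) from tmin onward. Report D = F(0) − F(tmin) alongside it. You cannot resolve crosslinking during the dip.

7. Overlay B(t) and S(t) + E(t) at each dose. A blend may exceed the sum because silk reduces the loss or because it crosslinks with ECM. Fluorescence cannot tell you which, so don't label blend minus ECM as silk crosslinking.

8. Add the matching D to each blend's plateau and see whether your conclusions survive. Report any that change as unresolved. This is only a rough test, since the loss inside a blend is unknown.

9. Verify gelation by inversion or rheometry, because ECM can brighten without forming a stable gel.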